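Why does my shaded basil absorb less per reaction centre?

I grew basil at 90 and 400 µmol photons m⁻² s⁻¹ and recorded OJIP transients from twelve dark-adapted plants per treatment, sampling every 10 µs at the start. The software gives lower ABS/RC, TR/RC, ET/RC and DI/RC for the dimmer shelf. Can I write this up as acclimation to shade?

Best answer: First multiply each trace's fluxes by its own 1 + C, where C measures early curvature. The standard formulas assume that PSII units share no excitation. Sharing slows the initial rise, so better-connected shade leaves can show falsely low fluxes.

From fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Test and report both versions, since corrected values are model estimates. If your shade effect vanishes or reverses, say that it depends on the connectivity model.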